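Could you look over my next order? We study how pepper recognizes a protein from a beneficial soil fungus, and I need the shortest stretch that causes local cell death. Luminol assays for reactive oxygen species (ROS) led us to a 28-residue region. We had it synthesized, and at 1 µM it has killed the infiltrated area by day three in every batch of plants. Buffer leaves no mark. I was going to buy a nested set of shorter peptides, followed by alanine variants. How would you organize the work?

Go ahead with the order. I would advise differently if your peptide produced ROS but left the leaf healthy, because some segments that fail as free peptides do kill when attached to His-tagged maltose-binding protein. Your synthetic 28-mer already kills reliably, so peptides are suitable for both readouts.

1. Run dilution series of the 28-mer and the whole protein from roughly 1 nM to 1.5 µM. Choose a working dose well above the concentration giving half-maximal death. Keep 1 µM if it meets that condition.

2. Order truncations from each end, initially in steps of two or three residues. Ask for purity and mass confirmation, and make sure that each peptide dissolves.

3. Infiltrate them at equal molarity. Put buffer, the 28-mer and the whole protein on each test leaf, and rotate their positions between leaves.

4. Score the patches from day two through day five in three independent experiments. Count a truncation as inactive at that dose when it repeatedly looks like buffer while the 28-mer kills beside it.

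5. Refine both boundaries one residue at a time. Then test the peptide trimmed at both ends, adding residues back if it loses activity.

6. Measure ROS with the same series at 1 µM, retest negatives at 10 µM, and compare the half-maximal concentrations of the active peptides. The boundaries may differ a little from those for death.

7. Test your alanine variants in both assays. If largely the same residues are essential, that supports a single epitope behind the two responses.

8. Introduce the inactivating substitutions into the whole protein and check that both responses disappear.

When you write this up, give each minimum with its readout and dose, and state that it was measured with free synthetic peptides in pepper.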